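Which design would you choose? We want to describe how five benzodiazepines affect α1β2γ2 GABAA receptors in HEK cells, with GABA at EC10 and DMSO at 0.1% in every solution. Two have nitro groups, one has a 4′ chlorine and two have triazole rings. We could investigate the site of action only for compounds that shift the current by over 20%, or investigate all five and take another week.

Solvent effects needn't concern you, since DMSO is matched throughout. My hesitation is over putting a threshold on an aggregate, which can be small even when something inside it is large. When people time an action by a clock, occasional reports of the wrong event are big errors, yet averaging turns them into a slight apparent shift.

That is only dilution, and your signal may suffer subtraction. A flat curve can probably reflect classical-site potentiation offset by inhibition elsewhere, particularly with a 4′ halogen, so your cutoff could discard a compound that does both.

Take the extra week. Test each flat or inhibitory compound across 1–3000 nM, with and without 3 µM flumazenil, at least four times independently. Correct for rundown, then check for a concentration-dependent fall below the GABA-plus-flumazenil current, requiring the plateau's confidence interval to exclude that baseline.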